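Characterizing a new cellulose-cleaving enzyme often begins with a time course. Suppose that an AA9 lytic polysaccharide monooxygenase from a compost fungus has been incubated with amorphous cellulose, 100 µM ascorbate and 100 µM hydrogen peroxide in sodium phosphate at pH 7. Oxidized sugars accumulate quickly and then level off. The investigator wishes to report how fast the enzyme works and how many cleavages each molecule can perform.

Both numbers may depend on the buffer. In susceptible enzymes, phosphate slows copper reduction roughly tenfold and hastens inactivation during peroxide-driven turnover. A normal initial rate excludes neither effect, because one reduction supports around twenty cleavages and damage takes time to accumulate.

Run the reaction in phosphate, MOPS and Bis-Tris at the same pH and temperature, and assess three properties.

For initial rate, quench early samples rapidly and dilute the enzyme until the slope is resolved, to about 50 nM if it is fast.

For lifetime, follow the whole curve and divide final product by enzyme concentration. If peroxide remains at the plateau, add fresh enzyme. A restart indicates inactivation.

For reduction, vary ascorbate from 25 to 800 µM, then vary cellulose separately. A buffer gap that widens as either falls suggests that re-reduction is limiting, although this pattern is inferred for phosphate from another inhibitor. Anaerobic stopped-flow fluorescence measures reduction directly.

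Report each property with its buffer. Few enzymes have been examined and sensitivity differs, so a general correction factor is unjustified.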